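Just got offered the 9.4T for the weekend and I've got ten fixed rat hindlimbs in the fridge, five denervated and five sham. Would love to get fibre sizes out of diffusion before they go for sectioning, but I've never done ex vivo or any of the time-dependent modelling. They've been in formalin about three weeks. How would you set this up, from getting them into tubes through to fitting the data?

Get them into PBS today, because residual formalin shortens T2. I'd then run stimulated echo DTI and fit the random permeable barrier model.

1. Wash in at least 20 volumes of cold PBS, changing it daily, ideally for three days or more. Treat all ten identically.
2. Blot, immobilise lengthwise in tubes, cover with Fomblin or Fluorinert and dislodge bubbles. PBS also works but adds background signal.
3. Allow several hours to reach bore temperature, log it, and alternate the groups.
4. Start with diffusion times of 20, 40, 80, 150, 250 and 400 ms, 12 directions, b around 1000 s/mm², minimum TE, TR of 2 to 3 s and 0.3 × 0.3 × 1.5 mm voxels. Budget two hours per limb with segmented EPI.
5. Fit one sham before continuing. You want reference SNR above 30 at the longest time and radial diffusivity falling smoothly. If either fails, enlarge the voxels.
6. Denoise and fit tensors using full b-matrices, since imaging gradients add substantial weighting.
7. Fit each muscle's median radial diffusivity against time, first with D0, tau and zeta free. Fixing D0 to long-time axial diffusivity may set it too high and underestimate size, so measure their ratio in your fixed tissue. If it's similar in both groups, refit with D0 fixed to the average ratio times each muscle's axial value and tau bounded around the free estimates. If fits are unstable, or the group difference vanishes when you shift D0 by ±10%, compare long-time radial diffusivity instead.

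Fixation shrinks fibres and alters permeability, so trust group differences in size over absolute sizes. Record slice distances from the knee so your sections match.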